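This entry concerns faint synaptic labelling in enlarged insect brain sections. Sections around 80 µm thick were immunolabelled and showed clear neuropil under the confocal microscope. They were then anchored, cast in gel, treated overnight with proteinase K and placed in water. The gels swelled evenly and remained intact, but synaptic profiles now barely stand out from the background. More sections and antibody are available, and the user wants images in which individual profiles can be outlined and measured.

Add a second round of primary and secondary antibody after the digestion and before expansion. Do not rule this out because the tissue has been exposed to protease. Binding sites can persist, whether as epitopes or as remnants of the earlier primary, and labelling them can brighten the image considerably.

The faintness has two causes. Processing strips away some fluorescence, and swelling by a linear factor E lowers the concentration of the rest by E³. Raising detector gain supplies no new label, while raising laser power hastens bleaching.

For the next batch, lengthen the schedule by no less than four days.

1. Immunolabel as before, include a nuclear stain, and retain an unexpanded section from each brain.
2. Use 0.1 mg/ml Acryloyl-X overnight, 2–2.5 hours of gelation at 37 °C, and an overnight, room-temperature digestion with 8 U/ml proteinase K.
3. Remove the enzyme by washing in PBS.
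4. Reapply the primary without reducing its concentration or time. Synapsin takes a 1:50 dilution in PBS with 0.2% Triton X-100 and 2% goat serum, for two days at 4 °C.
5. Wash and reapply the secondary, diluted 1:250 in PBS with 1% goat serum, for the same time and temperature. Suitable dyes include CF488A, Alexa Fluor 568 and CF633.
6. Wash and pass the gel through six water baths of 15 minutes each.
7. Determine E from the ratio of expanded to unexpanded mean nuclear diameters, using ten nuclei of a single type per section. Never assume it is four.
8. Check penetration by depth, and check deformation by similarity and then B-spline registration of a nucleus imaged in both states.

The improvement is not well quantified and may fail for some epitopes. To verify it, divide one brain among single staining, complete restaining, secondary-only restaining and a no-primary control. Hold settings and depth constant, and score background-subtracted mean intensity × E³. If only background rises, abandon the repeat for that antibody.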